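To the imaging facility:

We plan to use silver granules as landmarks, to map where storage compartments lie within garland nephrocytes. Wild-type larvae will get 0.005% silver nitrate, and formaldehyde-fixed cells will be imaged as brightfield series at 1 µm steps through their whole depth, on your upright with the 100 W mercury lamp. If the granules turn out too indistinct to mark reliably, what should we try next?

Reply:

Most people would blame granules lying out of focus, but your series covers the entire cell.

I would look instead at your reliance on the native colour of a light-sensitive marker. A marker like that can be present throughout and remain inconspicuous until light has altered it. Here the inclusions may be only pale yellow, so you would mark the most obvious and map the rest of the cell as vacant.

Please try exposing them to UV before changing the feeding. It browns them permanently, probably by producing metallic silver. Let the mercury lamp warm up, focus in brightfield, select the DAPI cube and open the shutter for 10 seconds. Then close it and collect your series. Do this identically for every cluster, with the whole cluster inside the illuminated area and no overlap between exposures, or your map could partly record where the beam fell. Treat some silver-free cells the same way, and check that they show no brown granules.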